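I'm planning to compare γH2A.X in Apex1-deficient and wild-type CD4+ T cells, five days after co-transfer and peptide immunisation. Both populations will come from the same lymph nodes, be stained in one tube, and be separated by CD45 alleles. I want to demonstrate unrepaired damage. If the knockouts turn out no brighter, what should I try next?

Most people would blame uneven staining, but your shared tube takes care of that. Consider instead that the cells manufacture your signal, and any intervention touching its manufacture changes the reading. In intestinal organoids, a dye used to track export can shine more after microbial colonisation, possibly because the enzymes that light it up increase.

Your deletion probably works in the opposite direction, leaving abasic sites uncut and fewer cells cycling to provoke γH2A.X. Abandoning the experiment could mean overlooking heavy damage.

Normal proliferating T cells are strongly positive, and Apex1 loss can reduce this replication and repair signal while lesions and apoptosis climb. Expect brighter wild-type cells, though published experience is mixed, so verify that in each host, and add division and DNA-content dyes to see whether reduced cycling explains any gap. Next, sort both populations, measure abasic sites with an aldehyde-reactive probe, and stain for cleaved caspase-3.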